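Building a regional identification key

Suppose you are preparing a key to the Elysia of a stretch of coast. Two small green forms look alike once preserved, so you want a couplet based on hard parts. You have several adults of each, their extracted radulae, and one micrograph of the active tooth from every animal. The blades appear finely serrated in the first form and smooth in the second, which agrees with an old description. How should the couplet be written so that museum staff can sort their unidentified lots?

A couplet works only if each animal falls on one side of it, and these micrographs cannot establish that. One Elysia radula may hold both smooth and denticulate teeth. Even an old tooth in the descending limb can bear denticles when the active tooth has none. Two curators viewing different teeth could therefore give one slug two names. Adding three unused neighbours is an incomplete remedy, since four teeth make up only a quarter of a sixteen-tooth radula.

Establish the character before drafting the couplet.

1. Lay each radula on its side, exposing the cutting edges of both limbs. On an overview image, number the teeth in both directions from the active tooth.
2. Use scanning electron microscopy (SEM) to photograph the full edge of every accessible, fully formed tooth. This step matters most. Cover the ascending limb, the active tooth and the whole descending limb, however uniform the first teeth look.
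3. Record each tooth's position, damage and state: denticulate, smooth or unscorable. Tilt the stage before accepting smooth. Concealed, dirty and broken edges are unscorable.
4. Report denticulate teeth out of scorable teeth for each limb of each animal. One clearly denticulate tooth shows that the animal makes denticles.
5. Where both states occur, write "smooth or finely denticulate within one radula" and figure both with their positions. Use "smooth" only when neither limb shows denticles, stating coverage and resolution.

If either form proves mixed, denticulation cannot carry the couplet alone. Look for differences in tooth tip shape, pericardium, dorsal sinuses and reproductive anatomy, and check the groups against DNA. Treat the old description as unconfirmed if it relied on one tooth or on light microscopy, which can miss fine denticles.

Evidence on mixed radulae is sparse, and their frequency and cause are unknown. Compare several adults before offering an explanation. Consistently denticulate unused teeth with smooth used teeth would support wear, but feeding cannot explain smooth, fully formed unused teeth. Report a scattered pattern without assigning a cause.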